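Reading quickly, I'd take a low glucose yield to mean that a powder contains little cellulose. Yet some coarse grades simply remain partly undissolved after the customary hour in acid, probably because it enters their dense particles slowly. The general point is that an assay counts only the portion its reagent reaches.

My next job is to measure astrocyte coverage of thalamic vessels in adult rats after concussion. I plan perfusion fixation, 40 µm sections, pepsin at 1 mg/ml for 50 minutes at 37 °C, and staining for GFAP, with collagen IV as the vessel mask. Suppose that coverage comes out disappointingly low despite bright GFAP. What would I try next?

I too would be relying on a reagent to get inside something tightly packed, and the least accessible parts tend to drop out of such a total. My antibody is the acid, and wrapped vessels may be the coarse particles, although restricted access is unproven here. I could report sparse coverage just because the best-covered vessels went uncounted.

Cellulose can be milled and soaked longer. I need the anatomy intact, and even with this pepsin treatment, GFAP-rich segments often stain poorly for collagen IV, in healthy rats as well as injured ones. Lowering the threshold won't recover long blank stretches.

I'd therefore perfuse pilot animals with an independent label, starting with a cold fluorescent dextran–acrylamide cast. I must confirm that it continues through dense GFAP and leaves that staining intact, because limited mouse evidence shows incomplete labelling with tomato lectin and reduced GFAP-positive area with fluorescent gelatin. Then I'd calculate coverage on the independent surface, and repeat on collagen-positive segments alone to estimate the bias.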